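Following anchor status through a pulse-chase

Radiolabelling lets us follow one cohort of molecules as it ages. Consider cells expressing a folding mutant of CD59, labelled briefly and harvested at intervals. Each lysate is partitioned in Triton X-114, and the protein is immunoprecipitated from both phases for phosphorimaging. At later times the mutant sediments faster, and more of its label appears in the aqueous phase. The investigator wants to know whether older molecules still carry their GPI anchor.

Denature every lysate in 3 M guanidine hydrochloride for 45 minutes before partitioning it. Otherwise, progressive aggregation can resemble anchor loss, probably by burying the lipid. Dilute about sixfold with Triton X-114 buffer, separate at 37°C, discard the aqueous phase, and dilute the detergent phase twelvefold. Only then add phosphatidylinositol-specific phospholipase C, which can fail in 0.5 M guanidine. After repartitioning, loss of detergent-phase label relative to a mock digest indicates an anchor. Support for these conditions is limited, so confirm that wild type shifts and that the antibody recognizes denatured protein.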